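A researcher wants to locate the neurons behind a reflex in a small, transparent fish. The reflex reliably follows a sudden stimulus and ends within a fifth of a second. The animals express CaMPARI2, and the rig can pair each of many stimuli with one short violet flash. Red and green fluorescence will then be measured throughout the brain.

**1. When should each flash begin?**
Begin it about 500-750 ms after the stimulus, well after movement stops. A 250-ms flash at 750 ms is a good default.

**2. Why not flash as soon as the reflex ends?**
Convertibility takes time to develop. Starting at 250 ms yields dimmer labeling that varies more among animals.

**3. Will that interval suit every preparation?**
It may not, since laboratories report mixed outcomes. Try 250, 500, 750 and 1,000 ms, and keep whichever most strongly and reproducibly enriches regions chosen in advance.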